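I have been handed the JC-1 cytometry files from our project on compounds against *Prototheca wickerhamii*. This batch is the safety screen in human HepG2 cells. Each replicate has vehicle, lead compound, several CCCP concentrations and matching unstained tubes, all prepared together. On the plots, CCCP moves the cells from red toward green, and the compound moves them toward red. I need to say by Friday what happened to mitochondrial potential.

The cells in these tubes are HepG2, and their uncoupler control moves toward green. That matters because the project name made me think of a problem in *P. wickerhamii*, where CCCP can raise the red/green ratio and leave an increase with no interpretable direction. That observation rests on little evidence and should not be carried over to other species. I have human cells with a control that responds correctly, so I will use the ordinary analysis.

First, I will gate out debris and doublets, keeping gates and compensation the same across samples.

Second, I will subtract the matching unstained signal from each channel. The unstained compound tube accounts for any fluorescence from the compound itself.

Third, I will calculate R = red/green for each tube and F = R(sample)/R(vehicle) within each replicate.

Fourth, I will put numbers on the CCCP response. The plots already indicate an F below 1, and those values belong in the figure because they support the interpretation.

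Fifth, I will summarize the compound's F with its spread across replicates. I will also inspect red and green separately, so that I know which channel drives the change. An F reliably above 1 gets the conventional reading of increased potential.

Sixth, I will note the routine follow-up for any mechanistic claim. Membrane integrity and oxidation should be measured at the same dose and time, and a second potential probe with its own uncoupler control should confirm the direction before we state it as established.

None of that delays Friday's report. If the numbers match the plots, I will write that the compound increased the JC-1 ratio in HepG2 cells, consistent with hyperpolarization, and that CCCP decreased it as expected.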